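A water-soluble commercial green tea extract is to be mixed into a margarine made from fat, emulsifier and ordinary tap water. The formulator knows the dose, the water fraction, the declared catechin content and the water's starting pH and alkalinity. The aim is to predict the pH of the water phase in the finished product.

The final pH arises from all the powder's acids reacting with the water's bicarbonate. Catechins contribute little, while acid possibly added to stabilise them can dominate. Counting only catechins can therefore overshoot by two units or more.

A dose of d g/kg at water fraction w gives about d/w g/L. Prepare that concentration in distilled water. If it starts below pH 4.5, titrate to 4.5, calling the base demand B. Alkalinity, A, is the acid needed to bring the tap water to that same endpoint. With both in milliequivalents per litre, B > A therefore predicts a pH below 4.5. Otherwise, expect higher. Evidence across brands is thin, so test your lot.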